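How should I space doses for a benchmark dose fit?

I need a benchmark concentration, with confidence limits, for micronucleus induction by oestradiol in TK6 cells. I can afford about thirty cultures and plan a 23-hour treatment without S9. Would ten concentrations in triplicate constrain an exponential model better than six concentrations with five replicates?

A one-day treatment is the conventional choice, but for oestradiol in TK6 it gives a negative result, leaving no rise to model however you space the doses. Micronuclei increase at 40 µM and above after 48 hours.

Treat for 48 hours, wash, and culture for another 23 hours with 4.5 µg/ml cytochalasin B. Keep relative population doubling, measured in companion cultures lacking the blocker, above about 50%. Use your ten levels on that schedule, including vehicle, several below 40 µM and several across 40–60 µM, and report the exposure time with your estimate.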